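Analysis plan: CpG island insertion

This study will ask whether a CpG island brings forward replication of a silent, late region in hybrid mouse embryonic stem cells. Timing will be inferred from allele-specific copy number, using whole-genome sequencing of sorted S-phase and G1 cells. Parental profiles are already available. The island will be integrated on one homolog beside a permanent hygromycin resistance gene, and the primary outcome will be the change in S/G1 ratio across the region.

We will drive the marker with sequence-verified human PGK and keep its transcript short, terminated and directed away from long genes. The conventional mouse PGK can itself advance late replication, which would raise S/G1 just as an active island would. Human PGK seldom does so unless its transcript is long.

Using log2(S/G1), we will calculate (edited allele − homolog) minus the parental difference. Because direct evidence for the promoter ranking is limited to one locus, a cassette-only line must show no advance beyond replicate variation. Otherwise, we will excise the marker and measure again.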